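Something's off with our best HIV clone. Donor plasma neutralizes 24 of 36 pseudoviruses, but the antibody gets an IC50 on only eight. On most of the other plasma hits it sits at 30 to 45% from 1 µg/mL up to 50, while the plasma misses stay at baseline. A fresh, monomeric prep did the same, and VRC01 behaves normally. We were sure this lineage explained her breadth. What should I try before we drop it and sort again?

Keep the lineage and rescore your curves at IC20 first. A flat plateau confined to plasma-sensitive viruses suggests real but incomplete neutralization, which IC50 scores as resistance.

Refit all 36 with the plateau free and find the concentration reproducibly giving 20% absolute inhibition. This is a working threshold, so run controls across the panel: irrelevant IgG should never reach it, and weak neutralizers should not become broad. Raise it if noise crosses it, but never tune it to match plasma.

Then compare IC20 with plasma ID50, tying resistant viruses as least potent. Overlapping hits and a strong negative Spearman correlation support a shared specificity. Report area under the curve, maximum inhibition and breadth at IC20, IC50 and IC80. IC20 breadth does not imply protection.

To confirm, test clone and plasma against N160 and N332 knockouts, or mutants of your epitope if known. If both lose activity across several strains, that specificity probably drives her breadth.

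Your clone cannot itself produce the plasma ID50 on plateau viruses, so look for more potent relatives in your existing sequences or her repertoire, and test them singly and pooled. Any new sort could use a trimer from a plateau strain as bait. If the plasma maps elsewhere, sort against that epitope instead.

The plateau may reflect Env glycan heterogeneity, well known for V2 apex and V3 glycan antibodies, or conformational heterogeneity. To check, produce four plateau viruses and one sensitive control normally, with kifunensine (about 25 µM), with swainsonine (about 20 µM) and in GnTI-deficient cells. Compare maximum inhibition by your clone, plasma and VRC01, including an irrelevant IgG and an MLV pseudovirus. A shifted plateau implicates glycans. If it stays put, try longer preincubation, which can reveal transiently exposed epitopes.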